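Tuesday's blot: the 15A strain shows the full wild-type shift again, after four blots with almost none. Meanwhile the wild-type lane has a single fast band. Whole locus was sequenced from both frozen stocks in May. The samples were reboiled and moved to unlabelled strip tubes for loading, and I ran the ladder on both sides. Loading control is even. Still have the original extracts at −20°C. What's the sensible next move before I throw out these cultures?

Most likely the samples were swapped or the blot is mirrored, since each strain shows the other's pattern. An unlabelled strip is easily reversed, and ladders on both sides hide a flipped membrane. Keep the cultures.

1. Check whether reading the lanes backwards explains the whole blot.
2. Rerun the original extracts from labelled tubes, with the ladder on one side and an earlier good pair if available. If the usual pattern returns, carry on.
3. If they're still reversed, PCR and sequence the locus from both cultures, since May's sequencing only vouches for the stocks. Swapped genotypes mean restreaking from the freezer, while correct ones point to a mix-up at harvest or lysis, so make fresh extracts.

In future, number the strips and clip a membrane corner.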